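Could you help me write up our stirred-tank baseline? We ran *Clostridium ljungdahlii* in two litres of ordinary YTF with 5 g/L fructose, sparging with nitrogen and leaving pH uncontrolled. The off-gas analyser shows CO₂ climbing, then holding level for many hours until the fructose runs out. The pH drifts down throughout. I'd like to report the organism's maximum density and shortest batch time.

Reporting this run as the organism's best would probably understate biomass by over a third and overstate time about twofold. Level CO₂ output with sugar available points to a limit other than carbon. Acidity is tempting, but ordinary YTF lacks enough iron for this species.

Inoculate two vessels from one preculture, giving one 8 mg/L ammonium iron(II) sulfate hexahydrate, or 20 µM iron. Keep the untreated vessel because your ingredient lots may behave differently. If supplemented CO₂ output climbs until fructose is exhausted and then drops sharply, use that run as your baseline. Investigate pH if nutrient additions fail.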